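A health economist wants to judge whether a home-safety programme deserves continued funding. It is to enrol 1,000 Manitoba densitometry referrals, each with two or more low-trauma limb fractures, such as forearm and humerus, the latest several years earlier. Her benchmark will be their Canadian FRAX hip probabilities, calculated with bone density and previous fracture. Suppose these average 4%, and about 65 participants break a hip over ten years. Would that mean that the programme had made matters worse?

Begin with how the benchmark arises. Expected cases equal the sum of individual probabilities, so FRAX gives 1,000 × 0.04 = 40. That sum is a fair benchmark only if the probabilities are calibrated for people like these.

FRAX assigns the same fracture input to one break as to several, which is probably why it underpredicts for this history. Define k as ten-year incidence, with death as a competing risk, divided by mean predicted probability. It follows that expected cases = k × number enrolled × mean probability.

For Manitoba referrals whose fractures are over two years old, k is about 1.7 for hip outcomes after multiple fractures. For major osteoporotic outcomes, it is about 1.3 after multiple or clinical vertebral fractures. A previous hip fracture adds no factor of its own.

The benchmark therefore becomes 1.7 × 40 = 68. A count of 65 is about what these patients would experience anyway, and the hip factor is too imprecise to credit the small difference as a benefit. Use roughly 68 cases in the funding model, and do not read the result as harm.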